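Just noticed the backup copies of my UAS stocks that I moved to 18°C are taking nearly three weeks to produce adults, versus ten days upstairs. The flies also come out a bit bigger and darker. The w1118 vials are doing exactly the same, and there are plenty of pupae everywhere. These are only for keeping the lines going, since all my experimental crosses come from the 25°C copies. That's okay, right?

Yes, that's exactly what should happen. Development takes about 19 days at 18°C versus 10 at 25°C, and flies raised cool normally come out larger and darker. Those are effects of rearing temperature, and they disappear in offspring raised back at 25°C. With w1118 doing the same and plenty of pupae, your stocks sound healthy, and the slower cycle is the reason people keep backups there.

The usual routine is all they need:

- Flip them every four to five weeks, once there's a good crop of new adults.
- Keep the old vial until you see larvae in the new one, which takes longer in the cold.
- Glance at the food when you flip, since older vials have more time to dry out or pick up mould and mites. Around 60% humidity helps prevent drying.
- Give any weak line a few days at 25°C to lay before moving it down.

If you ever need to replace a working stock from its backup, allow a generation at 25°C before setting up experimental crosses, so the parents are reared like your usual ones.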